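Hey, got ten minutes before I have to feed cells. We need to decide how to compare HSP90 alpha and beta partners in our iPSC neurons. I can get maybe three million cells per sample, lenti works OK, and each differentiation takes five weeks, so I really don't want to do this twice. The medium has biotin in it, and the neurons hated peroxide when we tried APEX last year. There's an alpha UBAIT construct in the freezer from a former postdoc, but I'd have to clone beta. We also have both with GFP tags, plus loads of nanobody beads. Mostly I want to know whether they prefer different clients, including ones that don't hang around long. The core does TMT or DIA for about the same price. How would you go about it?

I'd use the two GFP constructs, crosslink briefly in the cells, and do nanobody pulldowns with DIA. You already have matched reagents, and crosslinking holds on to brief visitors. UBAIT means cloning beta and gambling on low conjugate yields from three million cells, while TurboID means new constructs and dealing with your medium's biotin.

1. Pilot in iPSCs or spare neurons while the differentiation runs. Check that both tags are on the same end, compare 0, 0.5 and 1 mM DSP, and send the core a test at your real input.
2. Plan alpha, beta and GFP alone in four replicates, ideally independent differentiations staggered by a few days. Transduce about a week before harvest, aiming for matched expression at or below endogenous HSP90.
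3. Wash gently with PBS, since amines in the medium consume DSP. Crosslink on the plate with fresh DSP for 20 to 30 minutes at room temperature, then quench with 50 mM Tris for 15 minutes.
4. Lyse in about 300 µL of buffer with 0.5% NP-40, 150 mM NaCl, protease inhibitors and 20 mM molybdate to stabilize client complexes. Leave out DTT, which cleaves DSP. Freeze the lysates and process them together.
5. Bind to 10 to 15 µL of bead slurry for an hour at 4°C, wash, finish with detergent-free washes, and digest on the beads.
6. Filter against GFP alone, then compare alpha with beta after normalizing to bait. Use isoform-unique peptides to check how much of the other isoform comes along, since that blurs differences.

If cells allow, add a well per isoform treated with 1 µM ganetespib for an hour. Clients generally drop off, which helps distinguish them from other partners, although some cochaperones shift too.

If the pilot gives mostly cochaperones, try 0.5% formaldehyde for ten minutes before committing the neurons. Freeze an input aliquot from every sample, so you can check abundance effects without another differentiation.

If you fall back on UBAIT, sequence the freezer construct, make sure both baits carry K48R ubiquitin, and pilot each. Wild-type ubiquitin can wipe out one paralog's hits while sparing the other's, probably through K48-linked degradation, which could look like a client preference.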